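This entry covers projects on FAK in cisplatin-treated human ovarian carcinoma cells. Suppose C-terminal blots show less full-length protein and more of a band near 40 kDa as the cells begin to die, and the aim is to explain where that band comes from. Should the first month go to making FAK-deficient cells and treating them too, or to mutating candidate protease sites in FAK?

Most people would start with the site mutants, but those assume that the band comes from FAK. Make the deficient cells first. Etoposide-treated mouse embryonic fibroblasts give this pattern by making FRNK, a protein matching FAK's C-terminus, from a separate transcript. Only about a third of cell lines induce it under genotoxic stress, so in human cells it is a risk to check.

1. Disrupt FAK upstream of the FRNK transcription unit and confirm that FAK is gone. Removing their shared region would eliminate both proteins and tell you nothing.
2. Blot treated and untreated cultures of both genotypes with the C-terminal antibody. A band induced without FAK cannot be its fragment.
3. Run RT-PCR for FRNK's unique noncoding exon, because step 2 does not identify the protein and shared exons also report FAK.
4. If the transcript rises, delete the FRNK-specific noncoding region. Loss of the band, with FAK matching treated parental cells, confirms its identity.
5. Order site mutants only if the band requires FAK, since only then is there reason to seek a cut.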